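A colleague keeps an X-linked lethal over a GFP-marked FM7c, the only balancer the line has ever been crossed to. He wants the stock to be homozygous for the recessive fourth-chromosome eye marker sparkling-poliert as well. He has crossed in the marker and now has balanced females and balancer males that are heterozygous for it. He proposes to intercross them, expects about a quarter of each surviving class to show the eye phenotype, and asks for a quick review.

Go ahead with the intercross, and plan on about one quarter homozygotes. Collect marked virgins carrying the lethal over FM7c, recognizable by their heterozygous Bar eyes, and mate them to marked FM7c brothers. To find 15 suitable males, expect to inspect about 60 balancer sons, with some extra for chance and weak flies. In the next generation, confirm that every fly shows the marker and that non-Bar sons remain absent.

A scheme like this does fail when the balancer is the Tubby-marked FM7-A. That balancer is an X;4 translocation whose essential X tip and rDNA travel on an unmarked fourth chromosome. Making another fourth homozygous removes that piece and kills the balancer males. The piece can also linger after outcrossing.

This line, however, has only ever been kept with FM7c, which is not implicated. Its males carry their X tip on the balancer itself, so they can have two marked fourth chromosomes. The plan needs no rebalancing, rescuing duplication or correction to the usual ratios.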